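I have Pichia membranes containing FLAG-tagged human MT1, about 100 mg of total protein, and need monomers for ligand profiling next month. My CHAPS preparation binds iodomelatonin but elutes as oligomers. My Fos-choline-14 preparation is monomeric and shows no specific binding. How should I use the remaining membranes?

Use both detergents, with CHAPS as a small supplement. At 0.1%, far below its critical micelle concentration, it preserves binding while Fos-choline-14 forms the micelles. Shifting to a CHAPS-rich buffer for extra protection would restore your oligomers, so keep at least as much Fos-choline-14 as CHAPS through the last column.

1. Work in 50 mM HEPES at pH 7.4, 500 mM NaCl and 1 µM D600, adding one part cholesteryl hemisuccinate per ten parts detergent by weight.
2. Solubilize at 2 mg/mL protein with **0.25% Fos-choline-14, 0.1% CHAPS** and 1 mM PMSF for five minutes at room temperature.
3. Centrifuge for 45 minutes at 100,000 × g.
4. Take the supernatant through anti-FLAG and size exclusion in **0.1% Fos-choline-14 plus 0.1% CHAPS**. Plan on 150–200 µg.
5. Confirm monomer size by negative staining and measure saturation binding. Expect only about a tenth to appear active.

Few mixtures have been explored. If binding disappoints, titrate CHAPS at constant Fos-choline-14 and choose the lowest level giving active monomers.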